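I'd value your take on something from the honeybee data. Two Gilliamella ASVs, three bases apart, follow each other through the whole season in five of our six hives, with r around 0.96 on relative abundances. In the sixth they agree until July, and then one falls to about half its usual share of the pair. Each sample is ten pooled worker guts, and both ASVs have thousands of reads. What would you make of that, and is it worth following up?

My best bet is that the two ASVs are different 16S copies within one Gilliamella strain, and that hive six gained or expanded a second strain in July. Gilliamella typically has four copies, so a strain carrying only one variant would dilute the other. Two separate strains whose balance shifted are also plausible, since organisms sharing a habitat can track tightly and pooling ten guts smooths out differences between bees.

It merits an afternoon of checks:

1. Classify both ASVs and BLAST them against whole Gilliamella genomes. Exact matches at separate loci in one genome show that they can share a cell. Finding no such genome leaves it open, since drafts often collapse 16S copies and your strain may be unsequenced.
2. Plot each ASV's share of the pair by hive. The same simple ratio, such as 1:1 or 3:1, across five hives supports linked copies if it matches that genome's copy ratio.
3. Compare each ASV with the other core taxa in hive six. One rising suggests an added strain, while opposite changes with a steady total suggest replacement.
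4. Check that the shift persists across dates and sequencing runs, since one heavily colonised bee can skew a pool.
5. Look in the hive records for requeening, swarming, treatment or a change in the workers sampled.

If strain turnover matters to your project, shotgun sequence hive six before and after July, alongside a control hive. Turnover should shift allele frequencies across the genome, while finding both variants in a purified isolate would establish linkage. Otherwise, sum the pair if a genome carries both, or report it both ways if none does. Note the exception and keep the extracts frozen.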